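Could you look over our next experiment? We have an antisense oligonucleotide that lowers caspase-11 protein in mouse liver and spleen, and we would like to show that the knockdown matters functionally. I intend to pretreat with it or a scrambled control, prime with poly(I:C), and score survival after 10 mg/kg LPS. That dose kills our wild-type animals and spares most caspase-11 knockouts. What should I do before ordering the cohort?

Reset the challenge dose first. Despite priming, death at 10 mg/kg may still require TLR4, so an oligonucleotide that incidentally dampens TLR4 signaling could look successful. Pilot ultrapure LPS in PBS around 25 mg/kg in primed wild-type, *Tlr4*−/− and *Casp11*−/− mice, watching beyond 48 hours. That starting figure rests on one colony. Take the lowest dose that reliably brings *Tlr4*−/− animals to humane endpoints, provided *Casp11*−/− animals still fare better. Keep it even if only a quarter of the latter survive. Then compare both oligonucleotides in wild-type and *Tlr4*−/− mice, looking for protection in each.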